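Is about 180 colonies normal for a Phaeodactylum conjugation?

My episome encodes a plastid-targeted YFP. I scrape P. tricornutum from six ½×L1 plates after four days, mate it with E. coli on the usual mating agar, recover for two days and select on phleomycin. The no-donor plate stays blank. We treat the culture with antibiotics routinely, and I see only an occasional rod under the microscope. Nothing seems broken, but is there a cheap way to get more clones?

You can probably double that count by changing the plates you scrape. Use ½×L1 agar with 5% LB, which is 50 mL per litre, for growth as well as mating.

Mineral agar looks sufficient for a photosynthetic cell, yet it costs you twice. You harvest roughly half as many diatoms, and even after adjusting the density, they produce roughly half as many exconjugants. Scraping extra plates fixes only the first loss. LB may alter diatom physiology, although that explanation is unproven.

An occasional rod should not put you off. A heavily contaminated stock would need its bacteria reduced first, but yours just needs a look for overgrowth at harvest.

After four illuminated days at 18°C, suspend the diatoms at 5 × 10⁸ cells/mL. Pellet 50 mL of donor at an OD600 of 0.8–1.0 and take it up in 600 µL SOC. Combine 200 µL of each, spread, and leave in the dark at 30°C for 90 minutes. Keep your current recovery and selection.

Support for this is narrow, so run your old agar alongside once, mating equal cell numbers.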